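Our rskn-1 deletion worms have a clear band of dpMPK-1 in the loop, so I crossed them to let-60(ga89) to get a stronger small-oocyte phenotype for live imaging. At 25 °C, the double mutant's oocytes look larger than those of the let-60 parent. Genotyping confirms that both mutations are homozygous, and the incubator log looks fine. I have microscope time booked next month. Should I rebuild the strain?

Keep the strain, because suppression is expected, and use let-60 alone to image small oocytes. That phenotype is tied to precocious MPK-1 activation in early pachytene, and a band in the loop does not establish greater output. For oocyte growth, rskn-1 loss acts like weaker signaling. Confirm this by scoring those two regions separately and crossing the deletion into weak mpk-1, whose large oocytes should grow larger at 20 °C. Compare singles and doubles at both 20 and 25 °C. The evidence is largely qualitative, so measure the effect in your own animals.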